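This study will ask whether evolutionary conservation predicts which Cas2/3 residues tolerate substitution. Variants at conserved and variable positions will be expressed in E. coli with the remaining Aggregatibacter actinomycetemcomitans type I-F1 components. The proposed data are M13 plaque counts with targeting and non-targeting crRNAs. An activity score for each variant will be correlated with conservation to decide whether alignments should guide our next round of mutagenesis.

Activity scores will come from plasmid transformation in place of the proposed plaque counts. Cascade from this system suppresses M13 plaques in the absence of Cas2/3, which a non-targeting crRNA cannot reveal. Essential residues could therefore appear tolerant, obscuring a real relationship with conservation.

Each strain will receive multicopy target and non-target plasmids in separate triplicate transformations, under a common host, crRNA and induction. We define L as log10 of the ratio of non-target to target colonies per microgram.

Every batch will include Cascade with empty vector and Cascade with wild-type Cas2/3. Since Cascade itself partly inhibits transformation, the empty-vector strain will define zero:

Score = (L of variant − L of empty vector) / (L of wild type − L of empty vector).

Batches will be repeated if the denominator does not clearly exceed replicate variation. Variants indistinguishable from zero will be recorded as having no detectable Cas2/3 contribution.

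We will then calculate the rank correlation between score and conservation. If scores clearly decline as conservation rises, alignments will guide the next round. Otherwise, we will sample positions evenly.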